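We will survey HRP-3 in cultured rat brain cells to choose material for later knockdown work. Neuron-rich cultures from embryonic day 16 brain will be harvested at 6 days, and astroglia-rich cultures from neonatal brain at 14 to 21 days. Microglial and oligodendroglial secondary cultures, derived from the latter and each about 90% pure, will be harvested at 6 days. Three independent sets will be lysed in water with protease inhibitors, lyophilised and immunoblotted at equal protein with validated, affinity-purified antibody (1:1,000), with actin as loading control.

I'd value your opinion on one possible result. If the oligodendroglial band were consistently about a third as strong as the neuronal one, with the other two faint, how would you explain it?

The straightforward explanation is that cultured oligodendroglia express HRP-3, at roughly a third of the neuronal level per unit protein if the blot is in its linear range, while astroglia and microglia contain little.

Could leftover neurons supply that band, given that the culture is only 90% pure? Even if every contaminating cell were a neuron of similar protein content, they would give only about a tenth of the neuronal signal. The real share should be far lower, because neonatal neurons survive poorly through two to three weeks in glial culture followed by replating. Carried-over neurons would also show up in the parent astroglia-rich culture, yet that lane is faint. The likely contaminants are astrocytes and microglia, which would slightly dilute the oligodendroglial signal.

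The band therefore reflects expression by oligodendroglial cells themselves. Neuron-rich cultures would be your first choice for knockdown, with oligodendroglial cultures a reasonable second. The other two offer too little starting signal to measure a reduction comfortably.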